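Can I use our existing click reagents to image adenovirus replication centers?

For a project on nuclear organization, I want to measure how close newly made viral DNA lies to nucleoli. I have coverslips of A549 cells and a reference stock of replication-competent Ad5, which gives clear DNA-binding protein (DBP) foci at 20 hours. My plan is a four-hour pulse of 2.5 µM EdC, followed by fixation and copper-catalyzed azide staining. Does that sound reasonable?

Yes, go ahead. EdC labeling of adenoviral DNA breaks down in HEK293 and HER911, the complementing lines used for E1-deleted vectors, and that is where you would need vinyl-deoxyuridine with an intercalating tetrazine. Your virus is replicating in A549 cells, which incorporate EdC into viral DNA well, and 2.5 µM is a suitable dose.

Pulse, fix, permeabilize, and click as planned. Include an infected coverslip without EdC to establish background, and co-stain DBP so that the distances you measure come from viral compartments rather than sites of host DNA synthesis.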